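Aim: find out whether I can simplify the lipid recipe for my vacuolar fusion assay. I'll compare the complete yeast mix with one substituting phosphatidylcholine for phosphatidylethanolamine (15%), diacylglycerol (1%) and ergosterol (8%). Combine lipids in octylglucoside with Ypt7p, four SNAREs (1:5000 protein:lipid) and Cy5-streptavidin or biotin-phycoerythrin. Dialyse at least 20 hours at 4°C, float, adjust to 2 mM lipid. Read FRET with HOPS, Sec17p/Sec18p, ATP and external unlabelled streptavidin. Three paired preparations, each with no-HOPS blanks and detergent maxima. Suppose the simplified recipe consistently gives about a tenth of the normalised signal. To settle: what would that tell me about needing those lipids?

Your FRET signal appears when Cy5-streptavidin binds biotin-phycoerythrin, which should happen only when the two lumens join. Leakage could also bring the probes together, but the external unlabelled streptavidin captures escaped biotin sites. Without fusion, you would therefore expect a nearly flat trace, and your no-HOPS blanks account for any HOPS-independent background. Poor probe trapping could hide fusion in the simplified liposomes, but it would lower their detergent maximum too. Provided that maximum is measured without competitor and sits well above background, normalisation largely removes this effect.

The other possibility is that the recipe changes how much Ypt7p or SNARE is incorporated, or which way it faces. Fusion can depend steeply on SNARE density, so this would not require a tenfold loss, but it would probably take a severalfold drop in accessible protein. With the same protein input, the same dialysis from octylglucoside and unchanged acidic lipids and phosphoinositides, modest differences are much more likely. A gel of the floated liposomes and a protease accessibility test would help if you wanted to claim a direct lipid mechanism, but either outcome would leave the simplified recipe performing poorly in your protocol.

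A large real decrease also makes physical sense. Phosphatidylethanolamine, diacylglycerol and ergosterol have small headgroups and help membranes form the non-bilayer intermediates of fusion. You are replacing 24% of the lipid with phosphatidylcholine, which favours stable bilayers, at a SNARE density low enough for that barrier to matter.

I would take a consistent tenth of the signal at face value: at least one of those lipids, or their combined contribution, is needed for efficient fusion under your conditions, so you cannot replace all three with phosphatidylcholine and keep the activity. It does not show that each is essential or identify the affected step. Keep the complete mix for now, and try single omissions if you still want a shorter recipe.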